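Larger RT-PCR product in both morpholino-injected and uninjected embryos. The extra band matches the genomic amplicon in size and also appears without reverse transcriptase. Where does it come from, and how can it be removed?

The extra band almost certainly comes from genomic DNA carried over in the RNA preparation. It appears without reverse transcriptase, so its template is DNA, and it is larger because it includes the intron sequence between your primers.

Treat the RNA with RNase-free DNase I, typically 1 unit per microgram for 30 minutes at 37 °C. Then remove the enzyme with a cleanup column or inactivation resin so that it cannot digest your cDNA. If you use heat inactivation, add EDTA first as the supplier directs, because RNA fragments when heated with magnesium. Make fresh cDNA and repeat the PCR with a no-RT control for each sample and a water blank. Both should be empty.

If the band persists in the no-RT control but the water is clean, repeat the digestion in solution with less RNA, since on-column treatment can be incomplete. If it appears in the water too, your reagents are contaminated, possibly with the genomic amplicon itself. Replace the water, primer dilutions and master mix, and set up with filter tips away from where you handle PCR products.

For future TRIzol extractions, use no more than about 50 zebrafish or 10 Xenopus embryos per millilitre, and leave some aqueous phase behind to avoid the DNA at the interphase. For stubborn carryover, lithium chloride precipitation helps because it brings down DNA poorly. A primer spanning an exon junction also avoids genomic amplification, but is best kept for measuring the normal transcript because it can miss mis-spliced products.

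If this is a splice-blocking morpholino, clear the DNA before scoring knockdown, because real intron retention can give a product of exactly the same size. A band that remains only in morphants, and only with reverse transcriptase, is good evidence of retention.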